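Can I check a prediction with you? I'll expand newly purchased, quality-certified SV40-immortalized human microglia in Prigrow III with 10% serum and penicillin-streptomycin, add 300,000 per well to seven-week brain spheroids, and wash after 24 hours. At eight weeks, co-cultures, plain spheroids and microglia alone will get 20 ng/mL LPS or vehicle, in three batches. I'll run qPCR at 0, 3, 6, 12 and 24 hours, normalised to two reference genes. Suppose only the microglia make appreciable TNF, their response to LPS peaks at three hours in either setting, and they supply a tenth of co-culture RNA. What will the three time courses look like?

Let's start with what the qPCR sees. TNF comes from the microglia, while the reference transcripts come from every cell. In co-culture we therefore dilute the normalised TNF signal about tenfold, or roughly 3.3 cycles, assuming similar reference expression across cell types. That dilution applies to vehicle and LPS alike, so it cancels in a fold change.

Now we can ask what else the reagents do. Penicillin-streptomycin suppresses ordinary bacteria but lets mycoplasma persist, and mycoplasma can stimulate innate receptors. To erase our peak, it would have to leave the cells nearly maximally activated or unresponsive. That is unlikely in newly purchased, certified stock, and the vehicle wells would share any background stimulation. A routine test after expansion is enough.

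Serum also supplies LPS-binding protein and soluble CD14, which help cells detect low doses. If our spheroid medium has less serum, or LPS sticks to plastic or reaches buried cells poorly, the response per microglial cell could be smaller. Matching the medium during stimulation makes the heights easier to compare, but we already have a three-hour peak in both settings. Likewise, losses during washing and subsequent SV40-driven growth are already included in our one-tenth RNA share.

So we draw microglia alone rising from baseline to a peak at three hours, then declining through 6, 12 and 24 hours. The co-culture follows a similar course with the same peak time, at about a tenth of the reference-normalised height if the response per cell is similar. Plain spheroids stay flat near the detection limit, where fold changes mean little, and the vehicle curves stay near baseline. If we instead plot each culture against its own vehicle, the two microglia-containing curves should roughly overlap, provided baseline TNF is measurable and induction per cell is comparable.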